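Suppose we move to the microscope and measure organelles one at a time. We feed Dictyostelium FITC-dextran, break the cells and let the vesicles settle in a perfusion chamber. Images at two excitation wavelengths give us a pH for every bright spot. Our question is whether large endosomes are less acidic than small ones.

Each spot records what happened to that vesicle after lysis as well as inside the cell. In more than about 25 mM monovalent ions, these vesicles can gather into clumps and lose protons. So if you reach for ordinary imaging saline, several small acidic vesicles may become one large, nearly neutral spot. You could manufacture the very relationship you came to test, and perfusing ATP may not restore the acidity.

Protect them from the start with 210 mM sucrose. Add 20 mM HEPES, 6 mM each of potassium sulfate and sodium chloride, and 1 mM each of magnesium chloride and fresh dithiothreitol. Set the pH to 7.3 with Tris. Lyse and spin quickly in the cold, then image promptly in the same solution with 1 mM ATP and 10 mg/ml albumin. Every chamber rinse needs that sucrose too.

Reports on this sensitivity are inconsistent, so check it yourselves. Prepare vesicles at several salt levels, holding osmolarity steady, and see whether the spots merge and their pH climbs.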